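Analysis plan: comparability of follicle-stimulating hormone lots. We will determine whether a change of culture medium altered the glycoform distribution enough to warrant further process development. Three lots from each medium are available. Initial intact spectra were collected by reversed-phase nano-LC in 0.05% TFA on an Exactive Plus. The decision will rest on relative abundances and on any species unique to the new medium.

TFA adducts could masquerade as new glycoforms, so we will first reacquire all lots with All Ion Fragmentation at 10 eV. In-source dissociation may remove none, even at 100 V. Separation permitting, we will also substitute 0.05% difluoroacetic acid completely, because reduced or blended TFA still forms adducts. Support for these settings is limited, so triplicate runs with the collision energy on and off will track satellites (+113.993 Da for TFA, +96.002 Da for difluoroacetic acid) and sialic acid loss (291.095 Da). Only then will we compare lots.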